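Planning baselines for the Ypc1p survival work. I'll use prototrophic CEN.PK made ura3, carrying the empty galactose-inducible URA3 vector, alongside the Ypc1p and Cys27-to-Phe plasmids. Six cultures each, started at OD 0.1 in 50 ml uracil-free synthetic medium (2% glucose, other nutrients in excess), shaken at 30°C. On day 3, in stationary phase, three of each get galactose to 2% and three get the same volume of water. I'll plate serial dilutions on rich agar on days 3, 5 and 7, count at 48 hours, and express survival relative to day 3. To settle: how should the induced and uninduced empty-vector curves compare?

Suppose the experiment ends with the conclusion that induction prolongs survival, although the plates were clean and the day 3 counts matched. The hidden step would be the conversion of colony counts into survival, which assumes that no cells are born after day 3. A plate cannot distinguish a survivor from a new daughter, and the water control matches the added volume but not the added carbon.

Regrowth is very likely here. CEN.PK uses galactose well, the URA3 plasmid supplies its only auxotrophic requirement, and the other nutrients are in excess. These cultures have therefore stopped for lack of carbon. With glucose gone, the GAL genes can be induced, and 2% galactose supplies as much sugar as the original medium did. Starvation and acidified medium may lengthen the lag, but two days should be ample. A rough estimate is one further doubling, enough to outweigh the modest death expected between days 3 and 5.

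Plasmid loss is a smaller concern. Rich agar counts cells that have lost the vector, but uracil-free medium limits their multiplication, so they are unlikely to create a comparable gap between the arms.

The empty-vector curves should therefore separate. The water cultures should stay near 100% or decline gradually, while the galactose cultures should rise to roughly 150 to 250% by day 5 and then level off or fall, probably remaining higher on day 7. That difference reflects feeding, and any Ypc1p effect in this arm would mix growth with survival. Optical density and budding index would confirm the regrowth. To measure survival, either express the proteins before stationary phase, giving every construct the same carbon regime, or use a non-nutritive inducer such as estradiol with a Gal4–ER–VP16 driver. Each construct should then be compared with an identically treated empty vector.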